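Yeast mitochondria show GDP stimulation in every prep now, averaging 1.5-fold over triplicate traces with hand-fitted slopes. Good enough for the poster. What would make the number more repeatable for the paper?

First, plot your triplicates in run order. Fresh yeast mitochondria can give one large GDP response, then a smaller one that holds for hours, so 1.5-fold may blend the two. This may vary with strain and dose, but if your first trace is consistently highest, report it separately. In future preps, repeat from 15 to 30 minutes later until two consecutive responses agree, then collect triplicates.

Replace the hand fitting with a fixed rule, including for the traces you already have. Try linear regression over the 60 seconds before GDP and another 60 seconds starting 30 seconds after it. Check on a few traces that those windows are linear, then lock them and your exclusion criteria. Subtract background oxygen consumption and calculate the ratio within each trace.

Next, see where the remaining scatter lies. If plateau triplicates disagree by more than about 10%, look at handling. Gently mix the mitochondrial stock before sampling, equilibrate the buffer to temperature, and add GDP at the same time and oxygen level. Rinse with ethanol and then water after any inhibitors or uncouplers.

If the variation is mostly between preps, standardize harvest density, spheroplast digestion and time since isolation. Use a fixed GDP dose, such as 1 mM, from neutralized, single-use aliquots, and keep ATP, phosphate and magnesium constant, since all influence the response. Record each prep's respiratory control ratio too, because a leaky baseline shrinks the fold stimulation.

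For the paper, aim for five or six independent preps, each with a vehicle addition to measure drift. Average the plateau triplicates so that each prep counts once, and report the geometric mean ratio with its 95% confidence interval, alongside the absolute rates.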